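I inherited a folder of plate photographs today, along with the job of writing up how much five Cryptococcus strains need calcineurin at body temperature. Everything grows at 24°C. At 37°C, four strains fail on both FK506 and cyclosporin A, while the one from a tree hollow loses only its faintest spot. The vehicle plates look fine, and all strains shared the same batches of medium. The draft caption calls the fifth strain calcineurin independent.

I should measure that strain's dependence by deleting the catalytic subunit, and expect a worse defect than these photographs show. For now, the caption can say only that it tolerates the drugs.

Their agreement is tempting, because FK506 works through FKBP12 and cyclosporin A through cyclophilin A. Yet each must get in, stay in and find enough partner, and one strain could limit both. The other four tell me that the plates contained active drug. They say little about inhibition inside the fifth.

First I need two independent deletions in each background. I would like complementation at the native locus, since an ectopic copy might rescue only some phenotypes.

Then I will spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, and give them 48 hours at 24°C and 37°C. My estimate comes from each untreated mutant beside its untreated parent. A loss of n spots is roughly 5^n-fold, so three would mean about 125-fold, before allowing for any defect at 24°C.

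If the untreated mutant does worse than its drugged parent, inhibition was probably incomplete. If a drug hurts the mutant further, especially FK506, I must consider other targets, and strong toxicity would undo my reading of the drug effect as a minimum. I will also compare mutants across backgrounds, since this strain could be both poorly inhibited and somewhat less dependent. Another 48 hours at 24°C will show whether cells on the warm plates were arrested or dead.

I must not stop if its mutants still grow a little on agar. That could understate dependence a second time, because the advantage may vanish in broth. I will check the ranking with triplicate shaken cultures at both temperatures for up to 96 hours.

The evidence for this pattern is narrow, so I cannot rescale the old results. Nor can I blame uptake, efflux or partner abundance without measuring them.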